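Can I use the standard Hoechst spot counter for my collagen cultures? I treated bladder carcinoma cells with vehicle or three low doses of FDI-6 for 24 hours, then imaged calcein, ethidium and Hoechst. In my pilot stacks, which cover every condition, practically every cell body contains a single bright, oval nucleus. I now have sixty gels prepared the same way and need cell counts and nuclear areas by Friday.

**Best answer:** Yes, use it. Counting nuclei goes wrong when a treatment erases the nuclear signal or breaks nuclei into pieces, as high doses of FDI-6 can. Cells then have to be identified from a whole-cell stain. Your pilot shows one nucleus per body in every condition, so each Hoechst object does represent a cell.

Threshold the Hoechst channel, split touching nuclei, and export their counts and areas. Summarize both measurements for each gel, then compare each dose with vehicle, treating the gels as your replicates.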